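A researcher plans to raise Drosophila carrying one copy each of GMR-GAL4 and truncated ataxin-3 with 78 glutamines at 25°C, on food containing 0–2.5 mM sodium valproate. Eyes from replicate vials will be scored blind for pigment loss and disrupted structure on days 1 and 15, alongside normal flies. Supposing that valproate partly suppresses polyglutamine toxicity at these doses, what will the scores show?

Let's follow one eye cell. GMR-GAL4 switches on in the third-instar eye disc, while the larva is eating valproate, so drug and toxic protein overlap. Feeding then stops for roughly four days of pupation, while ataxin-3 keeps accumulating. Could we lose the benefit there? Falling drug levels may limit it, but early protection can still delay damage, and dosing resumes when the adult feeds. We would keep adults on their assigned food through day 15.

Could the cell instead be suffering from GAL4 or the foreign fragment itself? GMR-GAL4 can roughen eyes, but chiefly with two copies or at higher temperatures. With one copy at 25°C, the effect is slight, and short-repeat ataxin-3 fragments leave eyes essentially normal. To mislead us, that background would have to rival the marked depigmentation and collapse caused by 78 glutamines, which is unlikely.

So we expect untreated Q78 flies to show pigment loss and disrupted structure on day 1, generally worse by day 15, while normal flies stay intact. Valproate-fed flies should score in between at both ages, with more pigment and better structure, broadly improving across the effective doses without becoming fully normal.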